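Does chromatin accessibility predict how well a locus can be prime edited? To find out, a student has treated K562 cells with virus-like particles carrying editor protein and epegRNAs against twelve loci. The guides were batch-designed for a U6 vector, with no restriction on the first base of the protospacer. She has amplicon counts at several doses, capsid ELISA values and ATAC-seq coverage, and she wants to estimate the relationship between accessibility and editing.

The natural first move is to regress editing on accessibility. Following the editor from producer to target shows why that can mislead.

Let D be the particle dose, L the loaded editor complexes per particle, and k the editing activity per complex over its short life. In a simple illustrative model with plateau M,

E = M × [1 − exp(−DLk)].

At low doses, E is approximately MDLk. Accessibility acts through k, so any unrecognized change in L can pass for a chromatin effect.

L is fixed in the producer cell, where the relatively weakly binding epegRNA tends to be limiting. Batch design usually prepends G to spacers that lack one. That overhang probably lowers L and may lower k by slowing opening and nicking. Nothing is synthesized after delivery to compensate, so E can fall roughly three- to fivefold at some loci. Because the loss varies with sequence and is known from few targets, no fixed correction will do. The extra base has to be removed experimentally.

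1. Define each spacer as the 20 nucleotides just upstream of the PAM. Keep the native first base, even T. For non-G starts, ideally also make a version replacing that base with G, since transcription may differ.
2. Verify that software, overhangs and vector add no further G.
3. Use silent substitutions to evade mismatch repair where possible. With MS2 coat protein, put just one hairpin in stem-loop 2.
4. Produce and concentrate these alongside the extended guides. Run replicated titrations at matched D, and sequence after about three days.
5. Compute E as correct, indel-free reads over all aligned reads, and select spacers below saturation, where E still reflects Lk.
6. Where E stays low, supply guide or editor plasmid a day beforehand. Guide-only rescue indicates limiting guide. Assess loading by RT-qPCR spanning spacer and 3′ extension, per ELISA-counted particle.

Then fit accessibility against the 20-nucleotide results, remembering that guide sequence and edit type also affect k.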